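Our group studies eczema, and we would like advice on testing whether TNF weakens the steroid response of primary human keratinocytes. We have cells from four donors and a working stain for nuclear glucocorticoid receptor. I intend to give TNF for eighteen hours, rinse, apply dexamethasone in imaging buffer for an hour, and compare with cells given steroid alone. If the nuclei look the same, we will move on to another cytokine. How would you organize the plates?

Include wells with TNF in the imaging buffer before you rule it out. Your present design asks only whether an effect survives rinsing. With IL-1β in lung epithelium, nuclear receptor falls by roughly 30% when exposure continues through the challenge, while either phase alone does little. TNF in skin cells may behave differently, and this layout will tell you.

1. For each donor, prepare four dexamethasone conditions: no TNF (S), TNF beforehand (P), TNF in the buffer only (C), and TNF at both stages (B). Rinse them all alike, and add vehicle and TNF-only controls.
2. Express nuclear intensities as percentages of that donor's S.
3. Calculate (B − P) − (C − S) per donor, then its mean and confidence interval. A negative value indicates that the exposures together inhibit more than additively.
4. Record cytoplasmic and total receptor too, since receptor loss can also dim nuclei.

If B falls while P does not, keep studying TNF, because the rinse hid its effect. If P also falls, vary the delay between rinsing and steroid to learn how long inhibition lasts.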